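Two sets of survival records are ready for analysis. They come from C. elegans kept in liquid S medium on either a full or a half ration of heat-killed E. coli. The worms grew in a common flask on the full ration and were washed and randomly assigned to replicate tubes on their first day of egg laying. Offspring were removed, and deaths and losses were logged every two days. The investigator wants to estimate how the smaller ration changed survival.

A hasty verdict that the half-ration curve is biased by developmental arrest would throw away a valid comparison. To see why, consider how an animal enters these records.

Suppose N larvae are reared on ration r, and a fraction p(r) mature. The available cohort contains N × p(r) adults. On heat-killed food, even a twofold dilution can bring p close to zero, because larvae enter dauer. That threshold is not well established, so anyone restricting larvae should first count how many mature on their own batch. If few do, the survival curve describes only those unusual animals.

Here the worms were already laying eggs when they were assigned. Both groups came from the same N × p(full) adults, and adults cannot become dauers. The half ration had no influence on who entered the records, so the ordinary analysis follows.

1. Set time zero to the day of assignment, when the treatments first differed.
2. At each inspection i, count the animals at risk, nᵢ, and the deaths, dᵢ, in each group. Censor lost animals at the last time they were seen alive.
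3. Estimate the chance of surviving that interval as 1 − dᵢ/nᵢ.
4. Since reaching time t requires surviving every interval up to it, multiply these terms to obtain S(t) = ∏(1 − dᵢ/nᵢ). This is the Kaplan–Meier estimate.
5. Read each median as the first time at which S(t) is 0.5 or less, and report it with a confidence interval.
6. Compare the curves with a log-rank test, and check that replicate tubes agree, because animals in one tube share an environment.

The result estimates the effect of halving food during adulthood. It requires neither a larval pilot nor a correction for arrest.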